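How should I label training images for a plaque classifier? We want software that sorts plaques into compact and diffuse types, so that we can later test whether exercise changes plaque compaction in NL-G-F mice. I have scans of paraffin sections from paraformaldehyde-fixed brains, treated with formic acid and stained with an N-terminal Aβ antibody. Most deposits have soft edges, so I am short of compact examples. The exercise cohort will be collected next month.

**Best answer:** Plaque outlines in these mice depend partly on the fixative. Paraformaldehyde (PFA) followed by formic acid can make otherwise solid plaques look diffuse, so your classifier could learn a preparation artefact. Relabelling will not repair that, and you need new training tissue.

Perfuse with PBS and immediately immerse the brains for one day in Davidson's fluid, which is 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Bouin's fluid also works. For a few mice, put one hemisphere in PFA instead. Embed, cut at about 6 µm, dewax and apply 98% formic acid for four minutes. Run your N-terminal stain and an Aβ38/Aβ42 double label, since Aβ42 alone changes little.

Image the paired halves at identical settings. Softness that disappears with Davidson's should not become a biological class. The evidence for this effect is qualitative, so use those pairs to judge how much it matters for your labels. Then train on Davidson's sections, and fix the exercised and sedentary groups the same way.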